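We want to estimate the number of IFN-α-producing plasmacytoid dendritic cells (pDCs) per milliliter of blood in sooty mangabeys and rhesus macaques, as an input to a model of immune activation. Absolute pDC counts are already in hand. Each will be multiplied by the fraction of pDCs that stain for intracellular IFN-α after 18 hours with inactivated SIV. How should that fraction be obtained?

Block secretion with 10 µg/mL brefeldin A at 2 hours in both species. The reason follows from how a cell becomes positive.

Let a cell make IFN-α at rate r(t). Protein made before the block at time b is mostly exported, so the stainable amount is approximately

S = ∫ r(t) dt, taken from b to 18 hours.

The cell counts only if S exceeds the detection threshold. If production has ended by b, S is near zero however large the burst was. Induction is strong by 2 hours in both species, but it persists in macaques and subsides in mangabeys. Setting b = 8 therefore preferentially removes mangabey responders. Since

producers per mL = pDCs per mL × positive fraction,

the model would inherit that undercount in full, treating shorter production as fewer producers.

This argument does not establish b below 2 hours, which is unvalidated. Nor does it give the size of the loss, so measure that with b = 2, 4 and 8 on one draw. Finally, stimulate blood cells immediately, since waiting a few hours may lower r(t) itself in mangabeys.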